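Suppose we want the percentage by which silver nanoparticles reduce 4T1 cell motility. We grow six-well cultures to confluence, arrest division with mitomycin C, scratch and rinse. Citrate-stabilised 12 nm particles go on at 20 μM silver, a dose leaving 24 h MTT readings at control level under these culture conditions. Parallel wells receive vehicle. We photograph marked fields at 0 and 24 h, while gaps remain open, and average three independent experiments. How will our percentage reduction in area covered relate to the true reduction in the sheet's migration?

The measured quantity is the area newly occupied by cells between the two photographs. Those cells come from the sheet beside the scratch, and they could fill the gap by moving or by being pushed forward as their numbers grow. Mitomycin C largely removes the second route in both groups, and rinsing removes loose cells that might resettle. Any residual division would have to be substantial and unequal between groups to distort the percentage, which is unlikely after effective arrest.

Cells could also leave the sheet by dying or detaching, making toxicity look like slow movement. The particles can release silver ions, and arrested cells might tolerate these differently, but MTT readings remain at control level under these culture conditions. Hidden cell loss would require the particles to add a compensating signal. At 20 μM, silver amounts to only about 2 μg/mL, and these particles absorb mainly near 400 nm, well away from the formazan reading near 570 nm. Interference large enough to conceal substantial death is therefore unlikely. Some silver will bind medium proteins or chloride, but that is part of the exposure produced by this nominal dose.

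Finally, movement becomes an area in an image. A closed gap would stop recording further migration and compress the difference, but these gaps remain open. Photographing the same marked fields allows each starting gap to be subtracted, so the newly covered area, for a given scratch length, is proportional to the average advance of the edges.

The percentage reduction in newly covered area should therefore closely match the true reduction in the sheet's migration, with no substantial systematic bias in either direction. It is calculated as 100 × (1 − treated area gained / vehicle area gained), and it describes collective migration averaged over 24 h at this dose.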